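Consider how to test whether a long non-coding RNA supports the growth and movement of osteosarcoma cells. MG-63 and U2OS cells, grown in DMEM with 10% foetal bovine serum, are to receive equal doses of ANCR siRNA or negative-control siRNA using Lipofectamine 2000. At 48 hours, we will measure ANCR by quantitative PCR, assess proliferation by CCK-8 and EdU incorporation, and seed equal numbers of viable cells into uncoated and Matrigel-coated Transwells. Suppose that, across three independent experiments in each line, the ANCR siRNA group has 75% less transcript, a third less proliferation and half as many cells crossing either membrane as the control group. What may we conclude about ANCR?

CCK-8 responds to cellular reducing activity, EdU to DNA synthesis, and Transwell counts to both movement and cell number. Transfection stress could lower all three, but both groups receive the same reagent and siRNA dose. If that stress were the only effect, the groups would look alike.

Slower growth could also reduce Transwell counts. However, equal viable numbers are seeded, and assuming roughly one doubling during a day's assay, a one-third slower rate leaves about 20% fewer cells. That falls well short of explaining a halving.

Sequence-specific silencing of another transcript could produce the pattern even if ANCR did nothing, and could recur in both lines. Nothing here points to it, but the negative control cannot exclude it, so a second, non-overlapping siRNA or a rescue is needed to make the attribution firm.

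The results support the reading that ANCR promotes proliferation and migration in these two lines in culture, on the evidence of one effective siRNA. Fewer cells also invade Matrigel, but because crossing falls equally with and without the coating, reduced motility is sufficient to explain this, with no separate effect on matrix penetration shown.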